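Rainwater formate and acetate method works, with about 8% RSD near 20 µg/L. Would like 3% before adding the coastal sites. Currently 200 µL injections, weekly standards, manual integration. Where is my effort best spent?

My bet is the weekly standards, because microbes can consume dilute formate and acetate within days. Make them daily from refrigerated 1,000 mg/L stocks, keep the autosampler cool, and freeze samples promptly or preserve them with chloroform.

To check, inject a fresh 20 µg/L standard seven times, alongside a week-old one and blanks. If the fresh replicates give 3% or better, concentrate on storage. If they scatter, reprocess them with fixed integration settings, then try a 500 µL loop if the peaks are noisy. Variable blanks point to vials or lab air, so rinse vials well and keep acetic acid away.

Before enlarging the loop for good, test a spiked coastal sample, since sea salt can broaden these early peaks.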